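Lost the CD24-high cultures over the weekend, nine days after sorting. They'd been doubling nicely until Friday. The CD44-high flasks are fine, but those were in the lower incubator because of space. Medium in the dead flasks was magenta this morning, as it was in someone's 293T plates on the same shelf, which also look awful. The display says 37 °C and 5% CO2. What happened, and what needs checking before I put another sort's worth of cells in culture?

That incubator most likely lost CO2, whatever the display says. Magenta medium is alkaline, and the 293T plates point to a shared cause. Bacterial contamination usually turns medium yellow.

Move any survivors to the lower incubator in fresh medium, then measure CO2 with a Fyrite or independent analyser. Failing that, leave a dish of the same medium in each incubator overnight and compare colours immediately on opening.

If CO2 is low while the display reads 5%, the sensor needs recalibrating or replacing. Refill the water pan and let it equilibrate first, because thermal conductivity sensors are affected by humidity, and evaporation also harms cells. If CO2 is correct now, suspect a weekend interruption. Check the alarm log, door seal, cylinder, regulator and tubing, and ask whether anyone changed the gas or found the door ajar. A shared cylinder is unlikely to be responsible, given the healthy flasks below. Verify temperature with a separate thermometer too.

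Before trusting it again, I'd want 48 hours of stable independent readings and a spare flask growing normally. You needn't delay the sort if you can make room downstairs. Keep both fractions together from now on, since separate incubators confound the comparison, and freeze a vial of each at the first passage.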